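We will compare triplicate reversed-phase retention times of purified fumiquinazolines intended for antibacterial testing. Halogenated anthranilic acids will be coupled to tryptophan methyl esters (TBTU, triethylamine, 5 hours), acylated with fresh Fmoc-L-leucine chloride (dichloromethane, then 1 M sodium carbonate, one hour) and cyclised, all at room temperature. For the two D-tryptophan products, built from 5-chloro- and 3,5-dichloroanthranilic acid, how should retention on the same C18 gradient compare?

Let's draw the two products side by side. Both have the same fused quinazolinone core, an indolylmethyl group from D-tryptophan and an isobutyl group from L-leucine. The only intended difference is a second aromatic chlorine, which adds roughly 0.5–0.7 to log P. It sits beside a ring nitrogen that is already weakly basic, so we expect no new charge under ordinary C18 conditions to offset that extra hydrophobicity.

Now we should ask whether we really have matching stereoisomers, because these ring systems can epimerise and their syn and anti forms can separate on C18. In the first coupling, we activate the anthranilic acid, which has no stereocentre, so tryptophan is at little risk. Fmoc-leucine chloride is more reactive, but its carbamate protection resists racemisation, and an hour in a two-phase carbonate mixture is mild. Cyclisation is the likeliest place for some inversion, although room temperature limits it. The less nucleophilic dichloro aniline may acylate more slowly, but that mainly costs us yield.

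How much inversion would change our answer? A minor epimer would give us a second peak or be removed during purification, without moving the main peak. To reverse the order, we would need to isolate the other diastereomer as the main product in just one series, and its retention shift would then have to oppose and exceed that of a whole chlorine. That combination is unlikely for two close analogues made the same way, and routine NMR of the purified compounds would show such a mismatch.

So we expect the product from 3,5-dichloroanthranilic acid to elute later than the 5-chloro product on the same gradient. The exact gap depends on the column, solvent and gradient slope, but it should comfortably exceed the scatter among triplicate injections, and we can read it as greater lipophilicity of the dichloro compound.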